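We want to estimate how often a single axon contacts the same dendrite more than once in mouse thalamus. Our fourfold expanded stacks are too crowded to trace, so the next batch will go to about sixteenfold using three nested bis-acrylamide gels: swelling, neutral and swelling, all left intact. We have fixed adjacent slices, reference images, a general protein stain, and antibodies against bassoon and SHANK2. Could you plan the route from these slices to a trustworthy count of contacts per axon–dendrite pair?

Your count depends on axon continuity, since one tracing break can turn a double contact into two apparent single ones. The main change I would make therefore comes between the castings. Polymerized bis leaves some vinyl groups unreacted, and directly nested gels can bond through them. That coupling should make swelling less free and less even, putting thin axons at risk. The groups are attached to the polymer, so they must be reacted away.

1. Form the first acrylamide/acrylate gel with about 0.075% bis, denature, and swell it fourfold in water.
2. Quench it with 0.2% ammonium persulfate and 0.2% TEMED in pure water, omitting all monomer. Shake gently at 37 °C for 2.5 hours.
3. Give it half an hour in water at 37 °C and half an hour in water at room temperature, so that residual initiator cannot gel the next bath.
4. Apply your stains and re-expand in water.
5. Polymerize the neutral gel throughout. It prevents the next, ionic solution from taking away about half the width.
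6. Quench and wash again to deal with the neutral gel's own vinyl groups, and verify that the labels remain bright.
7. Infiltrate and set the last gel, then expand in water.
8. Register to your references to obtain the scale. After correction, bassoon and SHANK2 should sit roughly 150 nm apart.
9. Trace the neurites and assign each apposed marker pair to an axon and dendrite. Divide the number of axon–dendrite pairs with multiple synapses by the number with at least one, and report how often traces end ambiguously.

Quenching has a sound rationale, but its separate contribution is not established, and some recipes reach this expansion without it. Before committing the batch, prepare neighboring slices both ways and examine scale, registration error and interrupted axons.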